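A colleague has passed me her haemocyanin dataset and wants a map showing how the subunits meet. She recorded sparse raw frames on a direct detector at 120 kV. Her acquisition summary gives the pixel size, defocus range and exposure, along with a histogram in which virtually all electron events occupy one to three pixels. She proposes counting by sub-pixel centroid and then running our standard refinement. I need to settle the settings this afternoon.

The histogram effectively ends at three pixels, and that decides the counting rule. I looked because 120 kV can be troublesome on sensors designed for 300 kV. There, a sizeable share of events sprawl over five or more pixels, with faint charge, probably from backscattering, tugging the centroid away from where the electron landed. Those events are better placed at their brightest pixel, and better yet shared evenly across their footprint.

Her detector is not producing that population. Compact events have no extended tail to mislead the centroid, and choosing their brightest pixel should give much the same result. Spreading them would only blur positions that are already good. There is no reason to calibrate a size cutoff or weight a second image when it would be almost empty.

I will use her settings. After gain correction and thresholding, each connected group gets one count at its intensity-weighted centroid. The movies can then go through motion correction, contrast transfer function estimation, picking and refinement, and I will inspect the subunit contacts in that map.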